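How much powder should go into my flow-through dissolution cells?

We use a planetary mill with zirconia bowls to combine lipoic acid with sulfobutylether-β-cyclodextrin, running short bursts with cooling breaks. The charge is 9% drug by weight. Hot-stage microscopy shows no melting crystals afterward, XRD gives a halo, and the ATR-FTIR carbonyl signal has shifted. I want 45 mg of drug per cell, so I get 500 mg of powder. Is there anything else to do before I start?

Measure the intact lipoic acid in your powder before filling any cells. Your 9% describes the starting charge. Planetary mills also generate intense local heat and shear, which cooling breaks cannot eliminate, and partly degraded material can pass every check you list. High-energy milling can cost something like two fifths of this drug. That estimate rests on little evidence, with degradation inferred from missing content, so get your own number as follows.

1. Sonicate several portions of fresh powder in 1:1 methanol and water by volume, filter, and run HPLC with detection at 215 nm. Include an unmilled blend to show that extraction works.

2. Divide intact drug mass by powder mass to get the real loading. Divide this by 0.09 for recovery, accounting for water gained or lost.

3. If you come up short, sonicate longer and assay rinses from the bowls and balls. Lipoic acid can stick to the walls.

4. Weigh 45 mg divided by the real loading. If your loading were 6%, for example, you would need 750 mg. Your planned 500 mg would then stall at an apparent 67% even after dissolving completely.

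5. Change the preparation if the loss is large, since a bigger portion contains more cyclodextrin and any degradation products. If you are tied to milling, lower the speed and sample over time to see whether crystallinity goes before content drops.

6. Try both spray-drying and freeze-drying, and compare recoveries. A starting recipe, borrowed from hydroxypropyl-β-cyclodextrin, is 1 g of total solids in 50 mL of water at 40 °C, with the cyclodextrin dissolved first. Spray-drying with a 120 °C inlet and a 54 °C outlet can preserve the drug, probably because the droplets cool by evaporation and dry within seconds.

7. After dissolution, add the drug in the collected medium to whatever remains in the cell. The total should match the assayed dose.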